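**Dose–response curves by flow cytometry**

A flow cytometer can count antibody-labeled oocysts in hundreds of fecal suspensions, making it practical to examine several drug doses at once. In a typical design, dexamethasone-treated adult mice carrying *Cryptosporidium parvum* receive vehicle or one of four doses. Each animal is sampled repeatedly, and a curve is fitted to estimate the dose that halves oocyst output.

Most people would begin by caging every mouse separately to obtain independent points. Yet solitary housing can lower output severalfold or far more and leave nearly half the animals negative. The top of the curve then sinks toward the cytometer's background, obscuring differences between doses.

Instead, randomize several cages of four to each dose. Collect from marked mice during ten-minute stays in clean beakers, and fit the curve with a random cage effect. The housing penalty is only roughly known, so verify in a pilot that vehicle counts sit well above background.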